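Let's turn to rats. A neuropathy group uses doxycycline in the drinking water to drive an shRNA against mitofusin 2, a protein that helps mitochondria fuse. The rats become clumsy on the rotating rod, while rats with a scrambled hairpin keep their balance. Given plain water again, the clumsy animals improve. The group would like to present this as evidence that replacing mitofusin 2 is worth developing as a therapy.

But changing those bottles also removed an inhibitor of mitochondrial ribosomes. Deficient rats might be the only ones it harms, so the scrambled controls can't reassure us. Leave the drug in. Randomize impaired rats to empty vector or a vector carrying hairpin-resistant mitofusin 2, dosed to approach normal levels, and run a plain-water group alongside. If the transgene beats empty vector, you have evidence for replacement. Findings on this vulnerability are inconsistent and may not extend to rats, so test doxycycline in rats depleted by another route.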